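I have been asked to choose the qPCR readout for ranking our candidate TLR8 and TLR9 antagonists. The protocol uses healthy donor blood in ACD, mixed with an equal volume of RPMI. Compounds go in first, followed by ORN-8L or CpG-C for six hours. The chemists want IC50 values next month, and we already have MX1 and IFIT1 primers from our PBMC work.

I first need a signal to inhibit. Both stimuli are oligonucleotides, so in this blood preparation I expect mostly IL-1/NF-κB transcription and little interferon, whatever they do in PBMCs. MX1 and IFIT1 could leave me with no curve to fit. I will provisionally use IL1B and IL6, after excluding endotoxin and confirming receptor dependence. The small molecules R837 and R848 do induce interferon here, making R848 my positive control. Because labs disagree about the oligonucleotides, I will measure both programs in donor-matched blood and PBMCs before fixing the readout.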